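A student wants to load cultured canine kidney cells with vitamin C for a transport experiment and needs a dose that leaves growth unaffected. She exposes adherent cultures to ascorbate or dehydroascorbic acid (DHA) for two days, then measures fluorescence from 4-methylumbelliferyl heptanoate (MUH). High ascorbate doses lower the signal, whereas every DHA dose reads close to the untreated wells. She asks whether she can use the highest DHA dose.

The usual approach treats unchanged fluorescence as unchanged cell number, but MUH measures total esterase activity.

Write the blank-corrected signal as F = k × N × a, where N is cell number, a is activity per cell and k is a constant. Dividing by the control gives relative F = relative N × relative a. Half as many cells, each twice as active, would therefore look unaffected. The ascorbate response says nothing about a under DHA.

Two unknowns require another measurement. After reading MUH, wash the same wells with cold PBS, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, rinse and dry. Stain protein with 0.4% sulforhodamine B (SRB) in 1% acetic acid for 20 minutes. Rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base and read absorbance at 520 minus 620 nm. Count parallel wells too.

If SRB and counts fall, let them set the dose. Evidence for this mismatch is limited to glioblastoma cells, and its mechanism is untested. If MUH matches her counts, she can use it alone.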